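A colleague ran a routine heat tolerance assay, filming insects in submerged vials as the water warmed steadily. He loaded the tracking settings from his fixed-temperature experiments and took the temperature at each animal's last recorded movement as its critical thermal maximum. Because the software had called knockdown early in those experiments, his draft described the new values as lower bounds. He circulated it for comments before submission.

The lower-bound claim should go, because bias can reverse between assays. With a static noise threshold, ramp values are likelier to be high. False detections after coma probably outweigh missed twitches, since one bubble can postpone the endpoint. Evidence for this is slim, so he should check directly.

He should recalibrate with dead insects over the whole ramp, inspect footage of endpoints well after activity collapses, and hand-score a subset from every assay and treatment. Automated minus manual time, multiplied by ramp rate, gives the temperature error. Meanwhile, his values are only relative.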